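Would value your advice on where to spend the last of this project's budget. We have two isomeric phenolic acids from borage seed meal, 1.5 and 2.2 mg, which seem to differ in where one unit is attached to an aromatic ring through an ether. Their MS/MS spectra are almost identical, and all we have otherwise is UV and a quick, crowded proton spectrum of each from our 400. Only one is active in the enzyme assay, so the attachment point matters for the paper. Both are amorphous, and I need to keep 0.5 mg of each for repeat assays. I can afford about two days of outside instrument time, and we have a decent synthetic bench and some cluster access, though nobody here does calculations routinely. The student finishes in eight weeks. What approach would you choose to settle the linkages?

I would spend it on cryoprobe NMR at 600 MHz or above, which should settle both linkages without consuming material.

1. Reserve 0.5 mg of each, and use your 400 to find the solvent giving the best dispersion. Check C–H counts against the formula, since protons beside the ether can broaden out of sight in DMSO-d6. If short, try a few microlitres of D2O and recount.
2. Run proton, COSY, HSQC, HMBC and ROESY in 1.7 or 3 mm tubes, allowing a day per isomer. If signals remain missing, try HSQC and HMBC near 55 °C.
3. Look for HMBC correlations across the ether, optimising for both 8 and 4 Hz, with ROESY support.

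A diaryl ether has no three-bond correlation across the oxygen. In that case, use dry DMSO-d6, without D2O, to locate the free hydroxyls by HMBC and deduce the linkage by elimination. A trace of TFA often sharpens them.

If ambiguity remains, ask a collaborator for DP4+ calculations. With eight weeks left, attempt synthesis only if the route is short.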